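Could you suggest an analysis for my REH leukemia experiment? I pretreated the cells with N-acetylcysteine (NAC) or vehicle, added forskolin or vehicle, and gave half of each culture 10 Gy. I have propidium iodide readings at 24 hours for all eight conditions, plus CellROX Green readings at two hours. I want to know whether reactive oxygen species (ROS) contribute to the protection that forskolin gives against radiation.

You can use the ordinary comparison of protection with and without NAC. That comparison misleads in B-cell precursor leukemia cells when the agonist is 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP. Either becomes lethal with NAC even without radiation, which mimics lost protection and calls for a different scavenger, such as ascorbate. You used forskolin, which does not have this interaction, so go ahead with the data you have.

1. For each of your four treatments, calculate radiation-specific killing as 1 − (irradiated viability / matched unirradiated viability).
2. Subtract killing with forskolin from killing with vehicle to obtain protection.
3. Subtract killing with NAC plus forskolin from killing with NAC alone to obtain the protection that remains.
4. Use the CellROX readings to see whether NAC lowered ROS in the irradiated forskolin cultures.

If ROS and protection both fall, that supports a contribution from ROS, which a second compatible scavenger can confirm. Expect any reversal to be partial. If protection survives a fall in ROS, that argues against dependence. State the conclusion for forskolin specifically, since agonists differ in how much ROS they induce.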